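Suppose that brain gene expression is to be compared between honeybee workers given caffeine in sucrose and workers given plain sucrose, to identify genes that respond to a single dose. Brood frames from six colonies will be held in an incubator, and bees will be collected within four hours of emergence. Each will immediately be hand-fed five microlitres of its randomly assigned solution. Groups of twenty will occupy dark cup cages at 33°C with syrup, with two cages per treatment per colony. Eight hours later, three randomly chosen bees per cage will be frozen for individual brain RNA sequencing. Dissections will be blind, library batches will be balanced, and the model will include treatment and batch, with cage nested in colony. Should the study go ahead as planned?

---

A worker's brain is maturing quickly just after emergence, so my first concern is age. These bees will be eight to twelve hours old when frozen, and a four-hour spread could shift many transcripts. However, the solutions are randomly assigned and the interval after dosing is fixed, so maturation and time of day should affect both groups alike. They add some variance without creating a systematic caffeine difference. If caffeine itself alters maturation, that is part of the response being measured.

Next I wonder whether the dose stays where it was put. Bees share crop contents, so some of those five microlitres may pass between cage mates. Since each cage holds a single treatment, sharing cannot carry caffeine into controls, and it leaves the average dose per cage essentially the same. Social interaction and syrup intake could make cage mates resemble one another, but the cage term accounts for that.

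Caffeine will also be absorbed and metabolised during the wait, and the earliest transcriptional responses may have faded by sampling. Still, absorption, signalling and downstream transcription unfold over hours, and messenger RNAs can outlast the signal that induced them. Eight hours is therefore a reasonable point at which to find genes responding to one dose, and the aim does not require catching every one.

That leaves replication. Six colonies with two treatments and two cages each give twenty-four cages and seventy-two brains. With cage nested in colony, the comparison rests on twelve cages per treatment, so the three bees from each are not mistaken for independent replicates. Every colony receives both solutions, which removes baseline colony differences from the contrast. Very small effects may be missed, but this is respectable replication for RNA sequencing, and blind dissection and balanced libraries keep processing from tracking treatment.

None of these concerns undermines the comparison, and I am confident that it is a sound test of the response in young workers. The study should go ahead as planned.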